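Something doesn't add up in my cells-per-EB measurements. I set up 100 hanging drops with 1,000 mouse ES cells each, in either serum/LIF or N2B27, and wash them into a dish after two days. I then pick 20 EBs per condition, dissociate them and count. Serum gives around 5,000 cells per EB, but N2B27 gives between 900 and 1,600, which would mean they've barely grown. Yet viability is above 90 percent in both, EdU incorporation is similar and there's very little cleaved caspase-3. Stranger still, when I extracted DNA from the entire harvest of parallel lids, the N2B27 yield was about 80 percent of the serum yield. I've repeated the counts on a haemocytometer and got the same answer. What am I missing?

My best bet is that each N2B27 drop makes several small aggregates, while each serum drop makes one. Your counts measure cells per EB, but the DNA reflects cells per drop. Eighty percent of 5,000 is about 4,000 cells per drop, which split between three or four EBs gives just what you're counting. That also fits the healthy EdU and caspase results, and washing the drops into a dish would hide it.

I'd check these in order:

1. Look for multiple aggregates in 20 undisturbed drops per condition before harvesting, then count the EBs recovered, including the small ones. From your numbers, I'd expect about 100 from 100 serum drops and 250 to 450 in N2B27. Note any loose cells too, since they contribute DNA but never get picked.

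2. If there is one per drop but many more in the dish, the N2B27 EBs are breaking during collection. Use a wide-bore, BSA-rinsed tip and let them settle by gravity.

3. If you recover about 100 in both conditions, suspect cell loss during dissociation. An EB with a quarter of the cells should have roughly 60 to 65 percent of the diameter, so similar sizes would point to losses. Use Accutase, add BSA to the washes, check for remaining clumps and count before spinning. Viability won't reveal cells that have lysed or stuck to the tube.

For the next growth comparison, collect the entire contents of 20 drops, dissociate and divide the total by 20. Around 4,000 cells per N2B27 drop would resolve the discrepancy.

If you need one EB of a defined size, seed 1,000 cells per well in ultra-low attachment U-bottom plates for both conditions and spin at 100 to 200 g for two minutes. The wells gather cells into one aggregate even in N2B27. If you must use drops, don't count on finding enough with a single EB in N2B27, and report the number per drop and the full spread of sizes. Bear in mind that any earlier comparisons between these media may also have been comparing EB sizes.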